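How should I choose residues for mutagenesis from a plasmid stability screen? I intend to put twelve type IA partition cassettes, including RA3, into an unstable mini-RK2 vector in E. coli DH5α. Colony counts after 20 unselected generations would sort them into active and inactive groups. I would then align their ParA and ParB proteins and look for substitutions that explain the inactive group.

Secure the inactive group before aligning anything, or you may hunt for defects in perfectly good proteins. RA3 shows how this happens. Flanked by lac operators in your host and vector, it looks like the empty control. Add lacIq to the backbone and retention at 20 generations goes from around 10% to roughly two thirds, with no change to either protein.

Build RA3 that way as your positive control. It isn't established whether the other eleven need this, so compare their plain clones with the empty vector, confirming that the latter disappears quickly. Any clear stabilizer counts as active.

Rebuild every negative with a symmetric lac operator on either side of the whole cassette and lacIq on the backbone. Leave the origin, replication genes, marker and reporter outside the operators. Grow without IPTG and score at 0, 20 and 40 generations beside the matching empty lacIq vector.

Move any rescued cassette into the active group. Then align the proteins, and choose candidates from positions that are conserved among active cassettes but altered in those that failed both tests.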